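Some effects appear only in company, so testing a factor alone can wrongly dismiss it.

In optogenetics, laser flashes may do nothing to control mice that lack the light-sensitive protein. Under the dopamine blocker raclopride, those flashes can increase movement, possibly by rousing drowsy animals. A drug-free check misses this artefact.

In smooth muscle, a hormone's inhibition of calcium-activated potassium channels goes undetected at rest, when openings are rare and the hormone's own calcium rise counteracts it. Raising calcium beforehand with ionomycin uncovers it. These cases share a pattern, though not a mechanism.

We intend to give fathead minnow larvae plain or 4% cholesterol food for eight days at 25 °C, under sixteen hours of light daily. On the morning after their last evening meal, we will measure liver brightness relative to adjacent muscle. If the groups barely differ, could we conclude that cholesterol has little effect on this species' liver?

Only one physiological state is sampled, and an easy one. Anything requiring a second pressure would be understated.

| Role | Mice | Muscle | Minnows |
|---|---|---|---|
| Factor | Light | Hormone | Cholesterol |
| Quiet state | Undrugged | Resting | Fed last night |
| Partner | Raclopride | High calcium | Possibly fasting |

We might therefore dismiss a diet that really does affect the liver. Neither analogy tells us which pressure to apply, or for how long. That comes from zebrafish larvae, where cholesterol-induced opacity appears in nearly all responders after about 48 hours without food, and 24 hours gives little advantage over feeding.

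Minnows may differ, so pilot the two-day fast. House larvae from each diet singly in food-free water, and image at 0, 24 and 48 hours with unchanged settings. If the suspicion is right, the liver-to-muscle ratio should fall in treated larvae while controls stay clear. Verify lipid with Oil Red O, and score when the diets differ most.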